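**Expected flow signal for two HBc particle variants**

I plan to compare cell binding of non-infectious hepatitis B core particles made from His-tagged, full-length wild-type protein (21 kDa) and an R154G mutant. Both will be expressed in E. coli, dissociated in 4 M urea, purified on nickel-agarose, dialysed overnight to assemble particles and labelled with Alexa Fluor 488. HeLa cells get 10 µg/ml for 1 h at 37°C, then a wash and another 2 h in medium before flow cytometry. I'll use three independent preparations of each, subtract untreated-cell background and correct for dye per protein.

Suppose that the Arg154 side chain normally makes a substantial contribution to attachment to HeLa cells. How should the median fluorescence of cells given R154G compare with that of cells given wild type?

Urea dissociation and reassembly is best established for truncated core protein, which ends near residue 149. It relies on folded dimers surviving the urea and on little nucleic acid holding the shell together. Full-length protein has the same robust dimers, but its arginine-rich tail also binds E. coli RNA, so dissociation may be incomplete and some RNA may persist. This could lower yield or mask some charge. However, both variants retain nearly all of the roughly sixteen tail arginines and should carry similar amounts of RNA.

A more serious possibility is that R154G assembles badly, so that a weaker signal reflects free dimers or malformed shells. To mimic a substantial binding defect, a sizeable share of the mutant would have to be affected. The shell is built by approximately the first 140 residues, and protein lacking the entire tail still forms capsids. One substitution at position 154 is therefore unlikely to do this. A native agarose gel or size-exclusion trace would readily confirm comparable preparations.

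The incubation at 37°C and the chase also mean that the signal includes internalised particles. This would hide an attachment defect only if uptake were saturated for both variants. At roughly 2 nM particles, with abundant surface heparan sulfate available, uptake should still depend on attachment. Alexa Fluor 488 stays fluorescent in acidic endosomes, and the substitution removes no lysine or cysteine labelling site.

Cells given R154G should therefore show a lower background-subtracted, dye-corrected median fluorescence than cells given wild type. The signal will probably remain above untreated cells because the other arginines are intact. The size of the drop cannot be predicted from the information given, and it will represent reduced attachment together with the resulting reduction in uptake.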